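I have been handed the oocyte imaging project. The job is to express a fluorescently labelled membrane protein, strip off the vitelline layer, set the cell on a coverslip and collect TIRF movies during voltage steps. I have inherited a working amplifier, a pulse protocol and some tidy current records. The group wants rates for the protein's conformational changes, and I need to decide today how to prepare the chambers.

The patch I image will seal against the glass and charge late, making my rates too low. My instinct is albumin, but less sticking hardly widens the current path. I need a saline-filled polymer layer lifting the membrane while keeping it within TIRF's roughly 100 nm reach. Polyethylenimine does that, although I would have avoided a polycation. I'll apply the 750 kDa form to clean glass, about 8.6 mg/mL in saline for half an hour, then rinse well with saline. Its thickness is uncertain, so I'll time underside charging with di-8-ANEPPS before fitting anything.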